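A hasty reader of a cytometry plot would assume that cells without a signal for the factor RORγt cannot be Thetis cells, the immune population it usually identifies. Yet one subset makes so little that, in lymph nodes of young mice, the requirement loses many of its members.

Likewise, cells engineered to express the clock repressor CRY1 might be judged failures unless they contain extra protein. Working clones can actually contain less, possibly because feedback reduces native production and protective partners. Their repressed target genes reveal them.

In both cases, the entry requirement describes the expected positive and excludes an unexpected kind.

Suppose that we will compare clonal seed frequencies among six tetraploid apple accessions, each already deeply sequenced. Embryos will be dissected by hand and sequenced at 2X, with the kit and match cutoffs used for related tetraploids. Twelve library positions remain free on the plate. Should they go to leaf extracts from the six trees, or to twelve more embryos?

Here the requirement is a high maternal match, standing where RORγt signal and abundant CRY1 stood. The vulnerable class is any family whose true clones score low. It would appear outcrossed, creating a false difference between accessions that extra embryos could not correct.

Such families occur in apple. Some genotypes mismatch their own DNA despite sharing ploidy, coverage and kit with ordinary ones. On limited evidence, a homozygous cutoff normally near 96% may need to fall to the low eighties. The cause is unknown, and whereas the cell screens call for a different readout, this one calls for a measured baseline.

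Use the twelve positions for two independent 2X libraries per mother, processed with her embryos. Inspect their scores by mother and fit separate cutoffs for any low group. Then check unusual families against flow cytometric embryo-to-endosperm ratios from the same harvest, since recalibration may still miss clones.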